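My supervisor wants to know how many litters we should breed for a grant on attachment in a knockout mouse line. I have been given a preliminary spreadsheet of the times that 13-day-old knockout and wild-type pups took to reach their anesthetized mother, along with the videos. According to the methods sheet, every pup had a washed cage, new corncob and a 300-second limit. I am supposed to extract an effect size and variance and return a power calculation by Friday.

The calculation is only useful if these times measure approach, and the new corncob makes me doubt that. With nothing familiar underfoot, most pups this age may freeze even though their mother is nearby. Both genotypes would then sit near 300 seconds, distorting the difference and the variance. Any remaining gap could reflect fear, and breeding more litters would not turn it into a measure of attachment.

I will score the videos for immobility first. If freezing is common, I need a new pilot before I can offer a number. Each trial will use 100 cc of clean corncob evenly mixed with 30 cc of soiled bedding from that pup's home cage. I will clean and dry the cage between pups and refill it with the same mixture.

Those amounts are workable, but they are not known to be optimal, so I will confirm that most untreated wild-type pups from several litters set off and arrive. Then I can fix the settings for both genotypes and base the power calculation on the new latencies, allowing for censoring and litter effects.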